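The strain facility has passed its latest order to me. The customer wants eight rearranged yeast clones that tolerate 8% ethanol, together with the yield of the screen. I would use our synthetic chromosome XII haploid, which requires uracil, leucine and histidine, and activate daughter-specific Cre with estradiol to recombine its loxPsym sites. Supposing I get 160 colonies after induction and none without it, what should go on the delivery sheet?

I could write "160 candidates." In this haploid, ethanol selection after induction returns many colonies with no detectable rearrangement, however empty the control is. Roughly one in four shows a PCR change, and sequencing usually finds nothing in the PCR negatives examined.

For the yield, I will choose about 20 colonies at random, retest them on ethanol next to the parent, and compare PCR products spanning loxPsym sites. If their tolerance vanishes, the selection needs tightening. If almost all are altered and tolerant, I just confirm eight. If many match the parent, I sequence a random handful of those. Finding changes tells me to improve my primer panel. Finding none tells me to genotype every candidate or add a reporter.

The sheet then gets p + (1 − p)q, with p the PCR-changed share and q the share of sequenced negatives that prove rearranged. The raw counts and uncertainty belong beside it.

To fill the order with less sorting, I will select for Cre activity and tolerance together:

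1. I integrate convergent URA3 and LEU2 genes, both lacking start codons, at HO, flanked by wild-type loxP sites in opposite orientations.
2. I arrange a single upstream promoter and start codon to express URA3, so that a Cre inversion permits growth without leucine and is inherited.
3. I induce Cre from a HIS3 plasmid with 1 µM estradiol, trying 8 hours first.
4. I incubate for three days on leucine-free plates containing 8% ethanol.

Colonies will be sparse, but in this strain most or all are rearranged. The marker only tells me that Cre acted, so each needs its own genotype. Any statement that a particular change causes tolerance would take backcross mapping and reconstruction in the parent. I will ship eight genotyped, retested clones and quote the yield from the original random sample.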